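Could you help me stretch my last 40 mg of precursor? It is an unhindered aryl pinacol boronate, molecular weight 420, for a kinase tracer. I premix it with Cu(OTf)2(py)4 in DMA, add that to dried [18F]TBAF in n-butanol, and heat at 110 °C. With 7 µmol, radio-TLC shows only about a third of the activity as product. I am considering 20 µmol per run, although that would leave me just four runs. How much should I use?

Stir the copper with the fluoride for 5 minutes at room temperature before any boronate goes in. At your loading this can roughly double conversion, possibly because a copper–fluoride complex forms first. Your premix skips that step, so tripling the precursor may waste it.

For your next run, dissolve 2.94 mg boronate (7 µmol) in 300 µL DMA. In a separate vial, dissolve equimolar copper complex in 100 µL DMA. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and take it up in 200 µL n-butanol. Add only the copper, give it the five minutes, and then add the boronate. Stir at 110 °C for 10–15 minutes, cool, and add 1 mL water.

Support for the effect is limited, so run each order twice, which costs about 12 mg altogether. Confirm the product by HPLC co-injection. If the gain holds, keep the new order and reduce boronate and copper together for as long as you meet your target. Consider more precursor only if conversion still falls short.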